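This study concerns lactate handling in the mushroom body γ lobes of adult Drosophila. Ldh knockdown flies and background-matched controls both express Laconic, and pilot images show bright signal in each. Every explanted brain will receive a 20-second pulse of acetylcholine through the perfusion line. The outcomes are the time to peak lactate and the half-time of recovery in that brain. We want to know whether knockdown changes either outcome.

Image the brains live under continuous perfusion. Brief cold paraformaldehyde fixation is useful when the aim is to compare resting levels and many brains must be collected at one circadian time, because relative differences remain detectable afterward. Here both outcomes describe how a single brain changes after a pulse. A fixed brain supplies only one moment, so it cannot provide either.

1. Alternate genotypes within a consistent time of day, holding temperature and flow constant.
2. Excite near 458 nm and record donor and acceptor emission every few seconds, from a stable baseline through recovery.
3. Correct motion and background, then calculate R = YFP/CFP within the γ lobes.
4. Plot (R0 − R)/R0, where R0 is the mean baseline ratio. Laconic loses FRET on binding, so positive values indicate increased lactate.
5. Extract the time to peak and recovery half-time, and compare genotypes with the brain as the unit of replication.

Include saline-only pulses to reveal bleaching and flow artifacts. End each recording with 40 mM lactate to confirm that the sensor responds.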